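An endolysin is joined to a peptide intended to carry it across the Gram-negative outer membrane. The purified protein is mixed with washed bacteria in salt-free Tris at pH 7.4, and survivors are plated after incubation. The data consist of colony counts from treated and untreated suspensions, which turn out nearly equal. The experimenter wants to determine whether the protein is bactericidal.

Repeat the assay in both Tris and HEPES, each at 20 mM and at pH 7.4 and 8.0, neutralizing and plating after 0, 1, 3, 6 and 12 hours at 37°C.

This design follows from how counts arise. Log reduction, log10(control CFU/treated CFU), equals average log kill per hour multiplied by exposure. That rate can depend jointly on buffer identity and pH, even without salt. One combination can thus give zero while another gives several logs. Evidence is too sparse to predict which, so measure each against its own healthy, enzyme-free control before judging the protein.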